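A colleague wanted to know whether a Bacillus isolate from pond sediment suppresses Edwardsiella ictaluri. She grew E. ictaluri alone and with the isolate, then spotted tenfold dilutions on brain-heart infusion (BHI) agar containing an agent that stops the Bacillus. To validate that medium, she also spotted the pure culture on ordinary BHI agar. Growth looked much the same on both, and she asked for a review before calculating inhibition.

That agreement does not validate the medium, because both agars may be failing. On ordinary BHI, E. ictaluri can form patches instead of countable colonies, probably because peroxide stops isolated cells from growing. She should repeat the experiment with bovine liver catalase at 100 U/mL in every counting plate, adding it filter-sterilized once the agar cools to 45–50 °C. She should then judge selective recovery against nonselective catalase agar. This remedy rests on observation in one strain, so she should first plate hers with and without the enzyme.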